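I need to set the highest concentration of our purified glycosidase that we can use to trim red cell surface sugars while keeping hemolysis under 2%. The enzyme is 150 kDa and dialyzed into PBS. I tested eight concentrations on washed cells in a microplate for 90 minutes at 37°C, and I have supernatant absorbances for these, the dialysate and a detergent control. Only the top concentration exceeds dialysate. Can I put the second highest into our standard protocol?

Each absorbance combines hemoglobin present at the start, hemoglobin released by incubation and handling, and any released by the enzyme. The second contribution can vary across your plate. Washed cells can lyse in protein-free PBS, while added protein can stabilize them, probably by coating plastic and protecting membranes. Subtracting dialysate may thus remove too much and make your permitted concentration too high.

Set the limit from a new run.

1. Prepare a bovine serum albumin (BSA) partner for every enzyme concentration, using the same dialysate. This is the essential change, because protection may vary with dose. Match molarity and, given the size difference, include a mass-matched series too.
2. Plate enzyme, BSA, dialysate and full-lysis wells in replicate from one cell suspension.
3. Collect time-zero supernatants. Incubate the remaining wells as before, pellet the cells and read supernatant hemoglobin.
4. Inspect the controls. Dialysate reading above BSA means your original zero was too high. If BSA itself climbs well above time zero, titrate it, obtain fresher cells or shorten the incubation, provided your working protocol can be shortened too.
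5. At each dose, compute 100 × (A_enzyme − A_BSA) / (A_full − A_BSA), where A is absorbance. Record dialysate as a separate result.
6. Verify small excesses through their dose response and a second inert protein or an inactive enzyme mutant. The enzyme might just protect less effectively than BSA.
7. If you decide to include carrier BSA throughout, test without it as well, since albumin can bind and inhibit some lytic agents.
8. Choose the highest concentration that, along with all lower ones, stays below 2% after allowing for replicate scatter. If the two BSA series disagree, take the more cautious limit.

This approach rests on practical observation and known albumin behavior, with no established typical error or ideal BSA concentration. Your own dialysate-to-BSA gap will show how much it matters. If the two agree, your original calculation stands.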